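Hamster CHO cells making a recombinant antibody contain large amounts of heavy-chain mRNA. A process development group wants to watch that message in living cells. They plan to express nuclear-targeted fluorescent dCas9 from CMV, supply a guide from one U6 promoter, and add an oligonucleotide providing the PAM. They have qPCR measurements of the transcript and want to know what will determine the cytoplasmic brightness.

Every dCas9 molecule fluoresces, but only guide-loaded molecules follow the mRNA. With P proteins and G guides, the useful fraction is therefore at most G/P whenever G < P. At least P − G molecules remain empty, brightening nucleoli or leaking outward as background. Extra transcript cannot lift this ceiling, so CMV paired with one U6 cassette may show nothing.

Hence, raise G with three to six complete promoter–spacer–scaffold–terminator cassettes on one plasmid, and lower P through inducible expression where possible. This shortage is inferred, so confirm in CHO cells that added cassettes increase targeted cytoplasmic signal.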